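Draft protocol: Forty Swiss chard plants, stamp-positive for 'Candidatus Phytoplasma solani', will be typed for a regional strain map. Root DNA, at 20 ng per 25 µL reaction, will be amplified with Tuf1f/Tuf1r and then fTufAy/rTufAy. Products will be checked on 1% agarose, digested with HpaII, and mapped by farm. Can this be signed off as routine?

Comments: Each known infection gets just one chance to be identified, by one criterion. Schemes like that leave gaps wherever the assay fails, and false matches wherever types look alike. On your map, infected farms could go missing, and tuf-d would be drawn as tuf-b.

These primers can miss nearly half of infected sugar beet taproots, for no established reason. Chard is the same species, so I suspect trouble, although that needs testing. Amend the draft as follows.

1. Count clear 940 bp bands in a first batch of twelve.
2. Rerun weak or negative extracts from any batch with fusAF1/tufBR1, then semi-nested fusAF2/tufBR1, noting how many are recovered.
3. Digest each product in two tubes, with HpaII at 37°C and TaiI at 65°C.
4. Call tuf-a, tuf-b or tuf-d against references amplified with the same primer system.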